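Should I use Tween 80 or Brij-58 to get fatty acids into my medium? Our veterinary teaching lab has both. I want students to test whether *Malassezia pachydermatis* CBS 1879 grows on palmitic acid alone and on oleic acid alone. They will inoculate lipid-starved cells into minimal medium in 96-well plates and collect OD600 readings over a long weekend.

I would choose neither, and get Tergitol NP-40. Tween brings its own mixture of fatty acids, so growth could not be attributed to the one your students added. With Brij-58, starved *Malassezia* in minimal medium can fail to grow on acids they are able to use. That failure is unexplained, and evidence for it is thin outside *M. furfur* on oleic acid. Your strain does grow on both acids in Tergitol, however, and Tergitol alone does not support it.

One serviceable preparation is to warm and filter 10 mM acid in 10% Tergitol. Rewarm the palmitic stock before class, then add one volume to nine volumes of culture. Give each group Tergitol-only wells, since lipid brought in with the cells may produce a small rise, as well as a modified Dixon positive control and cell-free blanks for each supplement. Have them confirm growth under the microscope, because palmitic acid clumps also scatter light.

Spare wells can hold a Brij comparison if you are curious, but run the class assay with 1 mM acid in 1% Tergitol.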